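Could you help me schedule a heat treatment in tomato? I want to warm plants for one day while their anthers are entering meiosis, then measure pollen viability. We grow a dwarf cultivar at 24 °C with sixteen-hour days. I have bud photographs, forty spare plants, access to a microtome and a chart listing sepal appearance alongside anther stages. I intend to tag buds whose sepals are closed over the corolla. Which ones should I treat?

The usual approach is to read anther stage from the chart's sepal description. However, sepals can stay closed while anthers pass through several stages, so your tags could fall on both sides of meiosis. Calibrate on the spare plants first.

1. Collect a wide range of bud sizes. Record sepal appearance, bud length and truss position, then section each bud to score its anthers independently and measure its pistil. Pairing these observations within one bud matters most.
2. Plot sepal state and anther state separately against pistil length. Keep buds that contradict the chart, because they show where it fails.
3. Discard closed sepals as your criterion if they occur both before and after meiotic entry.
4. Find the pistil lengths that bracket entry, and check whether intact bud length distinguishes that range. If it does, tag by bud length.
5. On treatment day, section a few matching buds to confirm their stage.

I cannot give you a dependable cutoff for this cultivar in advance. Establish it in your cabinet, and repeat the calibration if the genotype, lighting or growing temperature changes.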